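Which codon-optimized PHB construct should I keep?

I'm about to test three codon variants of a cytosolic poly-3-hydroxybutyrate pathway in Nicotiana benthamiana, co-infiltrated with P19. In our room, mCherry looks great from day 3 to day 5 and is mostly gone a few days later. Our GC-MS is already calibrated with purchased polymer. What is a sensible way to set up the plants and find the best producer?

The natural first move is to collect when mCherry peaks, before PHB can stress the leaves. Unfortunately, polymer lags well behind expression, and even working cytosolic constructs can read as blank on days 3–5.

Instead, mark your patches, re-infiltrate them on day 5 with freshly prepared identical mixtures, and sample on day 13. Give pathway-free controls both infiltrations too. Choose a winner only once your reference variant is above those controls and the quantification limit. The best timing isn't established, so keep the repeat and the wait unless your own pilot supports less.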